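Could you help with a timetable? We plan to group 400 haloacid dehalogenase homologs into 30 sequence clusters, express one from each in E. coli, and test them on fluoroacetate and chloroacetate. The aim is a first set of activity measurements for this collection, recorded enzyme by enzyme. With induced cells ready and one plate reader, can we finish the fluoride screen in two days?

Your timetable rests on choosing enzymes by family resemblance. That goes wrong when one member's behaviour is credited to its untested relatives, although the trait doesn't follow ancestry. In this family, neither clades nor simulated halide-pocket compactness separate defluorinators from the rest, so rejecting a cluster can discard active enzymes. Ranking is better done with a full-length sequence classifier, though that is only lightly validated.

You, however, are collecting the first measurements, and each result stays with the enzyme that gave it. The clusters only spread your sample, which is just what you want when labels are scarce.

Keep your 30 picks and book the two days. On the first, wash the cells twice in HEPES and start them with 1 mM substrate at 37 °C. After 24 hours, read fluoride against matrix-matched standards.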